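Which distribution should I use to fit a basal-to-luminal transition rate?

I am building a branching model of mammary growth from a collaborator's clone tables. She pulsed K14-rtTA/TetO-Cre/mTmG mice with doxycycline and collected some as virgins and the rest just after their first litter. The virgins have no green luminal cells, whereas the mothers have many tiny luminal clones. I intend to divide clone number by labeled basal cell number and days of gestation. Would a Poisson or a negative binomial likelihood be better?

The choice of likelihood matters much less than a missing background term. Your calculation treats every clone as a transition, yet K14-rtTA/TetO-Cre can switch on GFP directly in luminal cells during pregnancy with no doxycycline present. The virgins cannot reveal this. You could fit a precise positive rate when the true rate is zero.

Ask for identical counts from never-induced mice with all three transgenes, collected at the same point after a first litter. The leak has little quantitative documentation, so these must come from her colony. Then fit both groups, with one observation per mouse:

Expected clones = A × (b + d × I).

Here A is the amount of epithelium scored, b is background clone density, d is the excess density, and I is 1 for induced mice and 0 otherwise. A negative binomial allows for extra variation between animals.

Only d can be attributed to induction. Even that may include luminal cells marked during the pulse, so check it by testing whether a nearly complete luminal label becomes diluted through pregnancy. Until the controls arrive, treat the clones as probable leak and leave the transition rate unestimated.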